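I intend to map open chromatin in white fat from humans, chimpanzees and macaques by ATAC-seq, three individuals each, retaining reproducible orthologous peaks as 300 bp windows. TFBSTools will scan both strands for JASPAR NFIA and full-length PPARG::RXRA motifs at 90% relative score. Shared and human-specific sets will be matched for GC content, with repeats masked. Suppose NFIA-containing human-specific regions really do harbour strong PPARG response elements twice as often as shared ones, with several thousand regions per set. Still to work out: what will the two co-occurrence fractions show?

Each 300 bp window offers nearly 600 motif placements across both strands. The first concern is that PPARG-like sequences are common enough to appear beside NFIA everywhere, pushing both fractions towards the same ceiling. That would require chance matches at around one per few hundred placements, as can happen with half-sites or permissive thresholds. A full-length PPARG::RXRA match at 90% is much rarer, roughly one per 30,000 to 100,000 placements, or 0.5–2% of windows. Saturation is therefore remote, and GC matching and repeat masking keep this background similar between sets.

Background can still dilute the ratio. For illustration, true frequencies of 3% and 6%, plus 1% irrelevant matches, would read as about 4% and 7%, a ratio of 1.75. The dilution may be smaller, because a chance sequence matching this well is often itself a strong element. Missing degenerate sites lowers both fractions in similar proportion.

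The opposite concern is running out of hits. The short NFIA motif might occur in roughly a quarter of windows, leaving 1,000 from a set of 4,000. Fractions of 2% and 4% would then give 20 and 40 double-positive regions, with a 95% interval on the ratio of about 1.2–3.4. That is imprecise but usable, although frequencies below 1% would make it marginal.

Both fractions should therefore be small, probably a few percent of NFIA-containing regions, with the human-specific fraction approaching twice the shared one. The scan should recover the real difference, perhaps slightly compressed, and is best reported as both counts with their ratio and interval.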